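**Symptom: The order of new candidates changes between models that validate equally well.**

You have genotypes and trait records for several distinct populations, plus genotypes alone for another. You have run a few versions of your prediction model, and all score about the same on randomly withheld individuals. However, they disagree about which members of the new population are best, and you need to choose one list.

**Likely cause:** Check whether the versions differ in fixed effects for structure. A population factor usually reduces accuracy within an unseen population, probably by discarding informative between-population differences. Fixed principal components (PCs) are often harmless but occasionally very costly, perhaps because their unshrunk slopes extrapolate poorly. Random validation conceals this by keeping every tested population in training.

**Fix:** Remove design effects from the phenotypes while retaining genetic population differences. Fit the genomic BLUP model y = μ + u + e, where Var(u) = Gσ² and the genomic relationship matrix G includes the candidates. Make the intercept μ your sole fixed effect, and sort on predicted u.

**Confirm:** Reports are mixed, and weaker structure may carry smaller penalties, so test this on your material. Drop each measured population from training in turn, then correlate its predictions with its phenotypes. Inspect each version's average and worst loss, and restore a term only if it helps consistently.

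**Remaining risk:** Subtract the leading PCs' contribution from G. Treat rankings cautiously if few links remain between candidates and training individuals.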